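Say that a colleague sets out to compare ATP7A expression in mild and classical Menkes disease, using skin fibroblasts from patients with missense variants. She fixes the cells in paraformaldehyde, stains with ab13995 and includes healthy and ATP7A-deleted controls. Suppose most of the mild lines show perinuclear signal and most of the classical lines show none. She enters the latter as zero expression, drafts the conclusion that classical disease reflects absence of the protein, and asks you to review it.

The zeros all come from missense lines assessed by staining alone. Around a third of such unstained lines can be expected to give a normal Western band, and a modest fall in protein can also erase the signal. Since her zeros cluster in the classical group, those errors could inflate or even create the difference she wants to report.

She should blot both groups alongside her healthy and deleted controls, using 25 µg of lysate per lane, with ab13995 at 1:1,000 and anti-GAPDH at 1:5,000 overnight at 4 °C. Each ATP7A band should be normalised to GAPDH and expressed relative to healthy cells.

A blank line with a normal band belongs under "protein present, location unresolved", however severe the patient's disease. Weak or missing bands need mRNA quantification and RT-PCR sequencing across the mutated exon. Transcript amounts alone would not repair her comparison, as they can be normal when protein is undetectable.

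Return the draft and ask her to rebuild the comparison from the band measurements.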